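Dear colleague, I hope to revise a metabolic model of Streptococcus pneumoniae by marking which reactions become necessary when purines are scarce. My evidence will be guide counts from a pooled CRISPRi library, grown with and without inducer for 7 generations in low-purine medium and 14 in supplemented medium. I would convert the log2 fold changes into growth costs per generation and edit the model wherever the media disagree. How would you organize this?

Give both media equal generations if possible. Pneumococcal CRISPRi pools show nonlinear scaling of log2 fold changes between 7-generation and 14-generation conditions, so your conversion could write false requirements into the model.

Otherwise, plot long against short values, treating nearly vanished guides as bounds. Divide only if the rest lie straight, with slope near two. Failing that, harvest one medium at both durations, handled alike. If the mismatch disappears, preserve the difference between media. If it persists, rerun matched or try cyclic LOESS, a smooth-curve alignment of samples. Confirm correction-dependent edits with individual mutants before adopting them.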